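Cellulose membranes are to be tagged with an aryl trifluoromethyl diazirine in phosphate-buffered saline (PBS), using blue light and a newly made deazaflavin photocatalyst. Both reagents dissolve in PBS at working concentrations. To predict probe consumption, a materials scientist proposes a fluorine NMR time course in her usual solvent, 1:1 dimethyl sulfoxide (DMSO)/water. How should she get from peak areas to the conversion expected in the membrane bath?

Collect the time course in PBS, with only about 2% DMSO from stocks. Peak area is proportional to surviving probe, so if R is that area divided by an internal standard's, conversion equals 1 − R(lit)/R(dark).

This ratio cancels instrument response but retains any solvent effect on catalysis. One deazaflavin completes diazirine conversion in roughly 5 minutes in PBS, yet hasn't quite finished by 15 in half DMSO. Should her new catalyst share that trait, her usual solvent would underpredict conversion. She should therefore calculate from PBS samples.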